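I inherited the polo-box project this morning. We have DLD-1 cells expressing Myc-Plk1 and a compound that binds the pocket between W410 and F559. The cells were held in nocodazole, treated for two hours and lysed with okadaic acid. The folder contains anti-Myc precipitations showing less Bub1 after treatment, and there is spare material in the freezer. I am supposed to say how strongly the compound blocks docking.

A Bub1 band appears in these precipitates when two things hold: Cdk1 has phosphorylated the docking site, and the polo-box domain is free to bind it. Our compound could affect both, since Plk1 helps activate Cdk1. That explanation is unproven, but I should allow for a third to over half of Bub1 disappearing without competition. Neither the arrest nor the phosphatase inhibitor guarantees protection, and BubR1 would share the problem.

I therefore need PBIP1/CENP-U, which Plk1 primes for itself. First I will rerun the frozen material on a gel that separates its forms, using an antibody that sees the phosphorylated ones. The slow band is the one that binds, so its background-subtracted intensity over precipitated Myc gives R. Treated R over vehicle R gives F, and 1 − F is my apparent inhibition.

Next I will measure shifted and unshifted PBIP1 individually in the inputs, because a steady total could hide lost priming. If the shifted pool shrinks, I will repeat with less compound or less time.

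Then I need a bait that the compound cannot block. F559D fits this pocket and weakens peptide affinity only about 1.7-fold. I will confirm binding and resistance in vitro before repeating the cell experiment. A binding-dead mutant would have nothing to lose and would tell me nothing.

I expect F to fall with wild type and hold near 1 with F559D. If resistance is complete, any drop there is indirect or off-target. I can estimate the direct share as 1 − F(wild type)/F(F559D), flagging its untested assumption of equal, multiplicative indirect effects. The mutant may keep priming PBIP1, so I still need the wild-type inputs.

Other groups' findings vary, so I will keep Bub1 on the mutant blots to see whether this happens in DLD-1. My conclusion will cover only phosphorylation-dependent docking.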